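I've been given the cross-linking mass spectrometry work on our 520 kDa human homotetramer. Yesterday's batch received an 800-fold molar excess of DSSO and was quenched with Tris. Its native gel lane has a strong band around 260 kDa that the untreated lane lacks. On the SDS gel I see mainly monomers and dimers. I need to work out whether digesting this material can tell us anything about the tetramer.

A native gel shows what survives electrophoresis, which can be less than what was assembled in the tube. DSSO-treated tetramers with a weak central contact can run as dimers while remaining whole in solution. Nobody knows how common that is, so both readings of my band remain open.

I'll let size-exclusion chromatography choose between them. Treated and untreated protein will go over one column, similarly concentrated and in physiological buffer, on a resin that separates 260, 520 and 1,040 kDa. A treated peak at the control position gets collected for digestion, whatever it does on a later gel. If there are other peaks, I'll pool only clean tetramer fractions and give up only if the yield is inadequate. If even the control splits, I'll switch to another solution technique at the working concentration.

The shortage of covalent tetramer on the SDS gel doesn't make me reach for more DSSO. The dimers may touch over an area that is small or has no lysines to bridge. I also won't claim that matching elution proves the conformation is unchanged.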